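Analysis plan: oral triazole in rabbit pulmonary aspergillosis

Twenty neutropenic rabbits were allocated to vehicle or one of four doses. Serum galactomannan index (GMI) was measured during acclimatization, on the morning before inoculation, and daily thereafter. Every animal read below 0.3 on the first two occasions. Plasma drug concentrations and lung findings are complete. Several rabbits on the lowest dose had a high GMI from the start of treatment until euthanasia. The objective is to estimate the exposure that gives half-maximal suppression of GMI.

Persistently high profiles arise when treatment fails to control infection, or when a rabbit was already positive before inoculation. The latter makes response uninterpretable, so baselines should be read while animals can still be replaced. Here every rabbit was negative twice beforehand, and all twenty will be analyzed, with high profiles counted as poor responses.

We will estimate individual exposure (X) and final GMI (E) with a linked pharmacokinetic-pharmacodynamic model, then fit E = E0 − Emax × X^H/(X50^H + X^H). E0 is the untreated response, Emax the maximal reduction, H the slope, and X50 the exposure sought.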